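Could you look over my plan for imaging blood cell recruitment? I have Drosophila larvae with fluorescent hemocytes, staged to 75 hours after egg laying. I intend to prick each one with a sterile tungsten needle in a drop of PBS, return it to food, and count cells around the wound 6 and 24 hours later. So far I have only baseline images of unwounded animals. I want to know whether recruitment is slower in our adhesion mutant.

Your larvae must live for a day after their pressurized bodies are pierced. In PBS, gut and fat body regularly burst out, even with fine needles, spoiling the site you want to image. Prick them under 50 µL of mineral oil instead, laterally in abdominal segment 7 or 8. Leave all groups, including unwounded controls, in oil on ice for ten minutes before returning them to food. Oil's advantage rests on bench experience alone, so first count protrusions and next-day survivors in both genotypes, discarding larvae with exposed organs.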